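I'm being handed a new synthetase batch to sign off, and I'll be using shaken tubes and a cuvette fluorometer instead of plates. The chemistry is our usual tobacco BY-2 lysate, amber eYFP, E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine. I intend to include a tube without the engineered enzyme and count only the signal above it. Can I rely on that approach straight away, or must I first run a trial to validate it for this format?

Yes, I can rely on it. Two tubes that differ only in the enzyme tell me what adding the enzyme does, whichever instrument reads them. I will be measuring the background in the same run, so I am borrowing no number from the plate format.

That tube is the one I can least afford to drop. This lysate gives readthrough with just the tRNA and 5 mM analogue. If I compared only tubes with and without analogue, I could sign off a batch that does nothing.

My steps will be these.

1. I'll prepare 100 µl complete reactions (C) with 5 nM reporter plasmid, 50 nM of our tRNA template, 3 µM purified synthetase and 5 mM analogue from the 100 mM stock in 20% DMSO.
2. I'll make matching tubes with storage buffer in place of enzyme (H). I also need tubes without analogue, an amber-free reference (R) and a template-free blank, all in replicate.
3. I'll shake them together for 48 hours at 25 °C, dilute them equally to fill the cuvette, and read at 485 nm excitation and 528 nm emission.
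4. I'll subtract the blank, work out (C − H)/R and see whether independently assembled reactions agree.

If H turns out to be blank, the plain analogue comparison is good enough. If H is bright, only the gain above it belongs in the batch record as the enzyme's contribution.

If H and C are level, I shouldn't throw the batch away, since a tie leaves its activity undecided. I'll titrate the enzyme from zero. Should both be close to R, there would be little room to see a gain, and my first try would be less analogue or tRNA, with a fresh H tube for each condition.

I'll go straight to the real run and sign off the batch if C reproducibly beats H.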